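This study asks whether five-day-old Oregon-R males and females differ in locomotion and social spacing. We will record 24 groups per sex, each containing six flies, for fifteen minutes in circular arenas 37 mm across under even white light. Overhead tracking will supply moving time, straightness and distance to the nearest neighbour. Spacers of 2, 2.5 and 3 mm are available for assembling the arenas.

All arenas will use the 3 mm spacer. A 2 mm gap permits walking yet disturbs locomotion roughly one and a half times as much in females, confounding our comparison, and 2.5 mm cannot be presumed safe. Identity swaps will be handled by averaging over the six flies, giving 24 observations per sex. Several videos will be corrected manually to check agreement. Because whole-arena means can obscure central changes, the outer band, about 3 mm wide, will be analysed apart from the centre. Some confinement may remain at 3 mm, which a taller pilot arena could probe.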